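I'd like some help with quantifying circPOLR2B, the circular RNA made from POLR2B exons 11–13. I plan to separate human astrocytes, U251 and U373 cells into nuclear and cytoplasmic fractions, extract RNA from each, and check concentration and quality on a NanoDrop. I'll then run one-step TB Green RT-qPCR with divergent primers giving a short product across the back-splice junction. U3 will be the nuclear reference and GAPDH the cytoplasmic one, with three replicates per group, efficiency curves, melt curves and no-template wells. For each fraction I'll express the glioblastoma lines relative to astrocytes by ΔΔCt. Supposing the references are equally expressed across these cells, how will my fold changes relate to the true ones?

Divergent primers face away from each other on ordinary genomic DNA and linear POLR2B RNA, so they need a back-splice junction to give a product. Carried-over DNA could mimic this if a tumour line had a suitable rearrangement. However, a genomic duplication would normally leave intronic sequence between exons 13 and 11, preventing the same short product. An almost exact exon-to-exon fusion would be needed, which is very unlikely. DNA could also contribute to the U3 and GAPDH signals, but these RNAs vastly outnumber their genomic copies.

Reverse transcription can travel repeatedly around a circle and inflate its apparent abundance. However, the same circle and primers are used in every sample, so this factor should largely cancel in ΔΔCt, as should constant differences in reverse transcription efficiency between target and reference.

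With equally expressed references, comparable fractionation and efficiencies confirmed by the curves, the fold changes should approximate the true ones within ordinary qPCR error. They describe each glioblastoma line relative to astrocytes within a given fraction. Because the fractions use different references, they do not give the absolute proportion of circPOLR2B in the nucleus versus the cytoplasm.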